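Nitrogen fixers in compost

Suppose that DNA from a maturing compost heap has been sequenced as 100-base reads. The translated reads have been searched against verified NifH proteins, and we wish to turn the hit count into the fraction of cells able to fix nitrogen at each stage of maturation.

Short fragments of other proteins can match even verified references. Hits therefore equal kLcp + B, where k is single-copy gene hits per base, L is gene length, c is copies per carrier, p is prevalence and B is background. Dividing by kLc gives p + B/(kLc), so background can dominate when p is small. Required partners share p but can differ in B. Hence, normalize nifH, nifD and nifK separately, and accept p only when their values, lineages and trends agree. Otherwise, report all three, tentatively favoring the lower, taxonomically plausible estimates.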